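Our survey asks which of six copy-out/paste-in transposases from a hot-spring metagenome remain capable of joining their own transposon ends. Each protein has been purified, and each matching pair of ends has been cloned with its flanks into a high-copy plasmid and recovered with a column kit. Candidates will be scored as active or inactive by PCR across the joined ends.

Most people would assay the plasmids as purified and raise the temperature if nothing appeared. However, supercoiling can conceal end joining, even in an enzyme that integrates best into supercoiled targets. We will therefore cut each backbone once before adding transposase, leaving ends and flanks intact. Cutting only afterward is too late.

Linear donor will be the primary condition, with equal supercoiled donor run alongside because this preference is established for just one enzyme. Sequence-confirmed, protein-dependent junctions on either form will count as activity. A supercoiled blank alone will never count as inactivity.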